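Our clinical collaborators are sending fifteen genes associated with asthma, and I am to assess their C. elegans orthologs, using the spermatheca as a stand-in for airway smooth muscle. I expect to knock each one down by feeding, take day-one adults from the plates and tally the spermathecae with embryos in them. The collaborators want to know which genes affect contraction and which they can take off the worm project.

A normal tally in crawling worms can conceal a transit defect. Animals on gpb-2 RNAi score like controls, conceivably because their body movements help force embryos along, yet about half their transits fail when they are immobilized. That might be a rarity, or it might apply to several of my fifteen, and I don't want to discard a disease candidate on the gamble.

I'll still count first, expecting about 20% occupancy with empty vector and about 100% with plc-1 RNAi. Anything clearly raised goes forward.

The normal scorers are the ones I must remember to film. I'll immobilize young adults from the same plates using 0.05 µm polystyrene beads on 5% agarose, starting with five to ten movies per gene. Each will cover one of the first three ovulations at one frame per second, ending at exit or after 30 minutes. I'll compare the share of failed transits with identically mounted empty vector worms, and include gpb-2 as a positive control.

The collaborators will see both results, with genes found only on film described as defective under immobilization. I'll suggest removing an ortholog only after its movies look normal too.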